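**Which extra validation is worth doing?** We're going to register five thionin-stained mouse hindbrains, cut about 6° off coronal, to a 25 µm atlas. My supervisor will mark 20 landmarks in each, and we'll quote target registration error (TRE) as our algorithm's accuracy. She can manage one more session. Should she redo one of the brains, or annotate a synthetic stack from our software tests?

**Accepted answer.** Your score picks up every disagreement, whoever causes it, yet you're charging it all to one party. Unselective measures overestimate their supposed target, and can do so very reproducibly. Blots for DNA:RNA hybrids can show a convincing pattern again and again while the antibody is partly detecting double-stranded RNA.

Your supervisor's marking error is that hidden signal, so you'd be underselling the algorithm. It can be several times the registration error, and redoing a brain won't catch a landmark that she always puts in the wrong place.

Go synthetic, provided the stack is resliced from the atlas at your angle and spacing, with realistic distortions and all transforms saved. Let her choose sections and mark them blind. Run the algorithm unchanged, including its cutting-angle search. Then report three things: her error under the true mapping, the algorithm's error at the true landmark positions (an optimistic figure), and their combined TRE. Put the five real TREs alongside, labelled as including both errors.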